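When does a total stop being informative? I have been reading about Fabry mice, whose kidneys store the lipid Gb3. Enzyme treatment lowers its non-hydroxylated forms but, for unknown reasons, hardly touches the hydroxylated ones. Adding them all together shrinks the apparent differences between treatments.

Worm survival has a similar difficulty. At 25°C, bacterial food chiefly affects mortality in early adulthood, after which the curves converge or cross. The usual logrank test pools all ages and can overlook a real gain in lifespan. In each case, the part that responds is outweighed by its companions.

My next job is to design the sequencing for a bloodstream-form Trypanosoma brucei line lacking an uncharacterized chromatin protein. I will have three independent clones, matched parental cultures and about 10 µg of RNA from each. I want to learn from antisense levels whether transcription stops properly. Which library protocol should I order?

My antisense count will be a total too, and the protocol decides what goes into it. Depleting rRNA retains 10–100 times more baseline antisense than selecting poly(A) RNA. That surplus probably acts like the resistant lipid or the late deaths, explaining why the local peaks caused by losing base J appear in poly(A) libraries and almost vanish in depleted ones. If my mutant resembles J loss, depletion would have me call it normal.

With Gb3, I could nominate the responsive class beforehand. Here I cannot, because losing histone H4v gives the reverse result, a broad increase seen by depletion and hardly at all by selection. My protein could go either way.

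So I will order both, dividing every sample between stranded oligo(dT) and stranded, random-primed, depleted libraries. I will request J-null and H4v knockout RNA as their respective positive controls. Within each preparation, I will plot mutant over parent along the chromosomes and score termination peaks apart from increases across entire units.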